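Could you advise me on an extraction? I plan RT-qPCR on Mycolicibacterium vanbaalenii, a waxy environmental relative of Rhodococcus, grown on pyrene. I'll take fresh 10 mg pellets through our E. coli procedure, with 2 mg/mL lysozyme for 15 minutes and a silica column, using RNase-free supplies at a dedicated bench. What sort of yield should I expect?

Stray RNase is the usual fear, but your bench and supplies cover that. My concern is carrying a dose from an easy target to a difficult one, where falling short can resemble total insensitivity. In Chlamydia, mild starvation activates some genes yet misses a transcript change that harsher starvation reveals, probably because the thresholds differ.

Your digestion may be similarly mild, so I suspect you'll get little RNA and be tempted to write off lysozyme.

Rhodococcus can resist your dose, yet both it and Gordonia open reliably in 40 mg/mL for an hour at 37 °C without detergent. A column then gives intact RNA, whereas TRIzol or steel beads mostly don't. I can't promise this for your genus. Try 100 µL per pellet beside your usual dose and an enzyme-free control, and switch if yield rises with distinct 23S and 16S bands.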